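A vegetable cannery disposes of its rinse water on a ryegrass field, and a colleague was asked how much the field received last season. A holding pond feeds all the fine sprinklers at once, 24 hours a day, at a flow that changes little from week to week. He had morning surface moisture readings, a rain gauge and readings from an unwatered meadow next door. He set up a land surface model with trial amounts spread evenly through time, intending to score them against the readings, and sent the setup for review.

Compare the simulated watering hours with the real ones first. Here they agree, because every sprinkler runs around the clock, so he should go ahead with even application.

The verdict would differ if the pond were emptied in short daily sets. A model can hold more moisture under concentrated doses than under the same water spread thinly, and a discrepancy of only 0.01 cm³/cm³ can move the answer by a fifth or more. Treating morning sets as continuous can then add roughly 50% to the total without spoiling the correlation. This field has no sets, so it needs neither alternative schedules nor a correction.

The remaining work is routine.

1. Vary the seasonal amount and calculate S = Δmoisture/Δirrigation at the reading times. Dividing a moisture offset by S gives its approximate cost in water.
2. Look for such an offset between the model and the meadow readings. Do not rescale the ryegrass readings to an unwatered simulation, since that would remove the signal.
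3. Divide the season into windows of 16–24 days. Under about 10 days, starting moisture tends to control the fit.
4. Draw about 100 amounts per window and apply each evenly, along with the rain. A range stretching much further above the likely amount than below it converts noise into overestimation.
5. Give each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the standard deviation of reading error. Scale the weights to sum to one.
6. Subtract gauged rain from the weighted mean water input, then resample the model states by weight to begin the next window.
7. Recover a known, steady, simulated supply to choose the window length and measure seasonal bias.

Labs have had mixed results with these estimates, so that last check is his evidence that the procedure works for this soil and model.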